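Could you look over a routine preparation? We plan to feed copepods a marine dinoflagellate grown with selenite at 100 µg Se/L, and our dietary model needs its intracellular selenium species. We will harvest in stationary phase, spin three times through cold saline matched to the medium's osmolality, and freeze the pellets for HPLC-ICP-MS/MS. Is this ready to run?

Most people would worry about osmotic bursting, but your matched saline takes care of that. My concern is that you treat whatever travels with the pellet as its contents. Material stuck to the outside of a particle can follow it through round after round of separation. Purified photosynthetic complexes, for example, carry loose pigment that is easily mistaken for pigment built into them.

Your passenger is selenite from the medium. It will enter the extract and lower the organic share, so your model will assign too much inorganic selenium to the prey's interior.

Plain saline leaves bound selenite behind, so put 25 mM sodium phosphate in all three washes, using cold 0.6 M NaCl with 2.4 mM NaHCO₃ at pH 7.5. Spin each at 3,800 × g for 10 minutes at 4 °C. This removes more selenite while largely sparing organic selenium. Before the main run, analyse cell extracts after successive washes, looking for selenite to level off with no loss of organic peaks. Do not rely on a clean rinse, which bound selenite may never enter.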